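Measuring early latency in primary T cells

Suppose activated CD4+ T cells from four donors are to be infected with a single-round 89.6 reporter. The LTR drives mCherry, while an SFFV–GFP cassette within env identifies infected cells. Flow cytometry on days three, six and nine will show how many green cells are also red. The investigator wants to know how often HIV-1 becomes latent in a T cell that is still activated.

Counting green-only cells can answer this question only if the vector expresses its regulatory genes properly. Here the cassette lies between the tat/rev coding exons. In 89.6, this arrangement lowers tat/rev RNA and leaves most infected, activated T cells silent for more than a week. Such silence reflects the vector's construction, and adding donors will not correct it.

Because findings vary among laboratories, begin with the plasmid in hand. Transfect the reporter and its unmodified parent in parallel, then use RT-qPCR to quantify spliced tat, spliced rev and the two together, each relative to gag. Rescue with added Tat cannot replace this measurement, since Tat raises activity with downstream cassettes too.

Dose also needs attention, because a larger inoculum can lower the latent fraction. Titrate each construct in the donor cells, plot the active share of infected cells against total infection, and make comparisons at a common infection level.

If the reporter's RNA levels are close to the parent's, proceed with the time course. If they are far lower, relocate the cassette downstream of the second coding exons and remeasure before committing donor cells.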